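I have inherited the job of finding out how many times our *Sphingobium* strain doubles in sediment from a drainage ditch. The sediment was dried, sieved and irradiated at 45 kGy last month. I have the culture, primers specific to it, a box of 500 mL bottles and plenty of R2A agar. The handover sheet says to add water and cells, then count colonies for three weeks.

That plan assumes that every colony descends from my culture, which the dose cannot promise. Drying tends to make cells more tolerant of radiation, and organisms such as *Deinococcus* may remain. Water would let them grow on the remains of their neighbors. Twenty doublings is about a millionfold increase, so something undetectable at setup could dominate my last plates. Clean technique will not remove what is already inside. I have no good figure for how often this happens, so I need to check this batch.

1. I will rewet spare sediment, incubate it and plate it on several dates, keeping the plates at least a week for slow growers.

2. If colonies appear, I will autoclave the sediment in its final bottles within a few days of inoculating, then retest. I can start with 20 minutes at 123°C for about 50 g of moist sediment per bottle. Heat changes the chemistry, so every bottle gets the same treatment. Removing survivors matters because they could also hold my strain back.

3. I will carry replicate uninoculated bottles through all three weeks, matching water, temperature and handling. These are the bottles I can least afford to skip. They get plated on every sampling day, and I will record the detection limit.

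4. I will wash the inoculum to avoid carrying over nutrients, measure recovery on day zero and sample until the counts level off.

5. I will tally each colony type and test representatives with our primers. Pink colonies would make me suspicious, but color cannot settle identity.

6. I will calculate net doublings as log2(fN/N0), where N is the total count, f is the confirmed fraction and N0 is my strain's day-zero count, with both counts per gram of dry sediment.

If the controls yield nothing and the colonies prove to be ours, I can use the R2A totals without further sterilization.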